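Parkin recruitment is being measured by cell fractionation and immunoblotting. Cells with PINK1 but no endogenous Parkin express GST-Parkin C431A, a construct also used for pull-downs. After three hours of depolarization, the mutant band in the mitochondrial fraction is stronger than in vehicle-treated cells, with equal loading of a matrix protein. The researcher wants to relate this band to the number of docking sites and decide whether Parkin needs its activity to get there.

Start from what the band counts. Let S be the number of phospho-ubiquitin sites, f the fraction occupied, and n the number of Parkin molecules held per occupied site. In a simple model, the specific signal is proportional to S × f × n.

Active Parkin raises S by depositing ubiquitin for PINK1 to phosphorylate. C431A cannot, so with a small tag, S stays low, n is one, and the signal is weak.

GST dimerizes, however, which can raise n toward two and may raise f through avidity. The band can therefore strengthen without catalysis, and it cannot be read as a count of sites. This mechanism is plausible but unproven, and the effect is known from imaging overexpressed protein, so check it in your fractions.

Fractionate wild type and C431A with both GST and HA tags, with and without depolarization, in three experiments. For each, divide mitochondrial Parkin by total Parkin, correcting for the proportions loaded, and subtract the vehicle value. Include GST-C431A/A320R, which should lose the enrichment because phospho-ubiquitin binding is disrupted. Judge the need for catalysis from the HA pair, where n is one.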